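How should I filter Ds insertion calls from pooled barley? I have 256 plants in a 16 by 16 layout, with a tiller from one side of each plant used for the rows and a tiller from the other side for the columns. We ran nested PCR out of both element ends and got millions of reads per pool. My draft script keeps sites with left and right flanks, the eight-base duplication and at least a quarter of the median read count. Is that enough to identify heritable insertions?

That script will discard real insertions. Every flank amplifies differently, and a junction with 90% of another's per-cycle yield finishes 40 cycles at under 2% of its abundance. One end can vanish while the other is plentiful, and the median across insertions says little about what any particular one should give.

Compare each site with itself across pools, where its amplification is reproducible. Your separate tillers should usually confine somatic events to one axis.

Put both ends on one coordinate, allowing for the duplication, and sum them. Multiply counts by the mean pool total over that pool's total. Estimate background from unrelated pools, then accept sites above that low floor in exactly one row and one column. A second junction is a bonus. Don't insist on closely matching counts, since tenfold gaps can occur.

Single-axis sites are probably somatic. Be wary where a row and a column full of them cross, as that plant may still have active transposition. How much end bias your Ds protocol has is unknown, so tally it among accepted sites, and check some weak and one-ended calls in offspring.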